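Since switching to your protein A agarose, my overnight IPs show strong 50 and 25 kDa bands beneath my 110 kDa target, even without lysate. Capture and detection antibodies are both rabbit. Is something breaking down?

Your target is very unlikely to be breaking down. Those bands are almost certainly the heavy (50 kDa) and light (25 kDa) chains of your capture antibody, which explains why they appear without lysate. Heating in reducing sample buffer releases and separates the chains, and your anti-rabbit secondary then detects them. The new resin may simply be capturing more IgG than your previous one.

To confirm this, run beads alone beside beads plus antibody, both without lysate. Bands only in the antibody lane are IgG. A band from beads alone would indicate some protein A released by boiling, which can run near the heavy chain and bind blotting antibodies. In that case, elute more gently, at 70°C for 10 minutes.

If your 110 kDa band is clear and absent from the no-lysate control, you can carry on as you are. The easiest way to tidy the blot is to cut the membrane at about 70 kDa and probe only the upper piece. If you need the lower region or the signal is overwhelming, you have several options:

- Use a conformation-specific anti-rabbit secondary, which preferentially detects native IgG. Your samples must be fully reduced and boiled for this to work.
- Use a light-chain-specific secondary if you only need to clear the 50 kDa region.
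- Detect with a mouse primary and a cross-adsorbed secondary, or with a directly HRP-conjugated primary.
- Reduce the capture antibody, starting with 1 to 2 µg per 20 µL of settled resin.
- Crosslink the antibody to the resin with DMP or BS3, then elute in 0.1 M glycine at pH 2.5 and neutralize promptly. This is best for mass spectrometry, though it can reduce binding.

Keep fresh reducing agent in your sample buffer, since incompletely reduced IgG runs at roughly 100 to 150 kDa and could be mistaken for your target. There's no need to shorten the overnight incubation.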